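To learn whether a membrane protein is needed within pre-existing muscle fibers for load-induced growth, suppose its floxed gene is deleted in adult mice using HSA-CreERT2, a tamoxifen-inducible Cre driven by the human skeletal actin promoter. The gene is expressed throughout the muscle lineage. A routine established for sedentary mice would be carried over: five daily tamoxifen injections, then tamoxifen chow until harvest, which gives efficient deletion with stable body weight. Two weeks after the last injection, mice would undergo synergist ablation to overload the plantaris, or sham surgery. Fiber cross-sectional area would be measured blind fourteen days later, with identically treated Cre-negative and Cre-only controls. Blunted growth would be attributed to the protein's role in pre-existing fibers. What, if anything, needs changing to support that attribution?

Let's start with the usual worries. Tamoxifen and Cre can each affect muscle, but your identically treated Cre-negative and Cre-only mice cover that. Weight is stable on the chow, the shams will reveal any atrophy from deletion alone, and the measurements are blind.

So which cells lose the gene? In a sedentary mouse, essentially just the fibers, because quiescent satellite cells don't express skeletal actin. But synergist ablation makes those cells proliferate, differentiate and fuse, and the actin promoter comes on as they differentiate. With tamoxifen still in the food, I'd expect deletion in their progeny too, potentially before fusion, and in any new fibers they form, though not every lab finds this. Your gene is expressed throughout the lineage, so it could well be doing something there.

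Could leftover protein carry those cells through fusion? Possibly, but we don't know its turnover. Blunted growth could therefore reflect defective fusion or small new fibers, and neither control would expose that, since neither deletes the gene.

That points toward stopping tamoxifen before overload. What would it cost us? Incoming satellite cells would bring intact alleles into the deleted fibers and might restore some expression. That makes normal growth harder to interpret, but it works against finding a defect, so any blunting you did see would support your attribution. We also can't assume the injections alone delete as efficiently as the full routine.

Then there's clearance, because tamoxifen and its active metabolites linger after repeated injections. Your two-week gap might suffice without chow, but residual activity would recreate the very problem we're removing, and four weeks gives a better margin.

So keep the five injections, drop the chow in every group, and operate after a four-week washout. Confirm that this schedule depletes the protein in plantaris fibers by the day of surgery, and treat normal growth as inconclusive, given the possible rescue by newly added nuclei.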